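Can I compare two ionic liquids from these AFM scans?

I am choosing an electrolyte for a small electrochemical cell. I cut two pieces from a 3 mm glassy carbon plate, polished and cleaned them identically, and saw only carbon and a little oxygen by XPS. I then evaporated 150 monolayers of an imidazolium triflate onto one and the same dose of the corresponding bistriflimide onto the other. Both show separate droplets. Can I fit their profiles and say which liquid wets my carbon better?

Best answer: Yes, the standard fit is appropriate.

The case that needs more care is a thin evaporated carbon film on another material, such as indium tin oxide. Ionic liquids can open or lift those films, leaving droplets on the support even though XPS showed full coverage before dosing. Your pieces were cut from a solid glassy carbon plate, so there is only more carbon below the surface. You have no need to establish a dose at which a coating survives, and you can use the scans you have.

1. Level each scan using the areas between droplets. Mask the droplets during this operation, or the software will distort their heights.

2. Select isolated, nearly circular droplets. Leave out any that are merging or stretched along polishing scratches, because a spherical cap will not describe them.

3. Draw a profile through each apex and check that it follows a circular arc. Compare trace and retrace to catch liquid being dragged by the tip.

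4. Read off the height H and the footprint radius a, and calculate θ = 2 arctan(H/a). Use droplets much wider than the tip so that its shape contributes little to the radius.

5. Repeat over several well-separated fields, using a similar range of droplet sizes for both liquids. Check that the two pieces have similar roughness and were measured at the same temperature and a similar time after deposition.

6. Give the mean, standard deviation, and droplet count for each liquid. If the difference is small, prepare further pieces, since many droplets on one piece do not capture variation in polishing.

The liquid with the reproducibly lower angle wets your polished glassy carbon better under these conditions. State the dose and surface preparation when you report it.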